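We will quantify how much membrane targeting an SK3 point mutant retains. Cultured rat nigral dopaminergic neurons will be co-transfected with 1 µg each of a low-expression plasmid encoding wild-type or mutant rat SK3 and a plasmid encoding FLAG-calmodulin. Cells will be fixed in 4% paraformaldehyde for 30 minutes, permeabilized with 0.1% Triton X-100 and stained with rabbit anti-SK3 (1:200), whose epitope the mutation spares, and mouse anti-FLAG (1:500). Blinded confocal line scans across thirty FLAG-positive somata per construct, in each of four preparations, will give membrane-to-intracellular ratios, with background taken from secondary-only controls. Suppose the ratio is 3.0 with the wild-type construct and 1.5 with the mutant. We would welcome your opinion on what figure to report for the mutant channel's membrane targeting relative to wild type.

My first impulse is to divide 1.5 by 3.0, but I need to consider what this neuron contains when the fixative arrives. Nigral dopaminergic neurons express abundant SK3 of their own, using it to shape their afterhyperpolarization and pacemaking. The cell has been delivering native channels to its membrane before transfection and continues afterwards, while the plasmid adds a deliberately modest amount. The antibody sees both. FLAG identifies a transfected cell without identifying which channels came from the plasmid, and secondary-only background removes none of the native signal.

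Could that contribution be small enough to ignore? The introduced channel would have to greatly outnumber the native one, which is unlikely with low expression in these neurons. As an illustration, suppose native SK3 contributes 90 units at the membrane and 30 inside. A completely retained mutant adding 30 units inside would give 90/60, or exactly 1.5. Yet a mutant that dominated the signal and retained some targeting could give the same ratio.

I also picture the subunits assembling into tetramers in the endoplasmic reticulum. Native subunits could escort the mutant to the surface, or the mutant could trap native subunits inside. Simply subtracting the signal from untransfected neurons would therefore not reliably recover the mutant's distribution.

I would not report 50%, or any percentage for the mutant's own targeting, from these data. I would report that the membrane-to-intracellular ratio of total SK3 immunoreactivity was 1.5 with the mutant construct versus 3.0 with wild type. That suggests a trafficking defect, which could be complete. To quantify it, I would give both constructs the same validated tag other than FLAG, ideally an extracellular HA tag for surface versus total staining. For targeting independent of native subunits, I would also deplete endogenous SK3 and use knockdown-resistant constructs, or use SK3-free cells.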